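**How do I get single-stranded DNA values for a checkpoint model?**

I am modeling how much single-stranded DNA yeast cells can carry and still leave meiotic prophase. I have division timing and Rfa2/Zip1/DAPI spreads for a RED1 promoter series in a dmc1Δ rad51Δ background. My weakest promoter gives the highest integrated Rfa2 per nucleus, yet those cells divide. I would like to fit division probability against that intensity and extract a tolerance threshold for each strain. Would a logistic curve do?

**Best answer:** Fix the horizontal axis before choosing a curve. Lowering Red1 makes large RPA clumps in DAPI-poor regions more frequent. They appear even in rad50S cells, which form breaks without resecting them, so your fit could credit weak-promoter strains with tolerating DNA they never exposed.

Stain a rad50S partner for every promoter, sampling before spindles separate. Use those images to define clumps by large area and low DAPI, and apply the cutoffs blind. Score clump frequency in at least 100 Zip1-positive nuclei per strain. Keep all of those nuclei, but sum Rfa2 only on chromatin outside clumps, leaving mask holes unfilled. Then subtract retained area times background per pixel.

This correction has not been validated, so check that rad50S approaches baseline and that strain differences withstand other reasonable cutoffs. Otherwise, leave the images out of the model.

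Anchor the input physically with hotspot Southern blots. Take the lane fraction in bands above the parental fragment, minus its time-zero value, as an index of long resection. Measure breaks separately, because total single-stranded DNA depends on both number and length.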